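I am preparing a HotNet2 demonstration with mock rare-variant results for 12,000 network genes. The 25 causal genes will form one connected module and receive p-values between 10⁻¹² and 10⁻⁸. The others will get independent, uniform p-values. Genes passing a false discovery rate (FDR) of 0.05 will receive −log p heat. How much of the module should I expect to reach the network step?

You have a pass mark ahead of the main analysis, and that arrangement undercounts real cases whenever some are too faint to reach it. With underpowered exomes, many causal genes miss significance, and diffusion cannot warm them enough to bring them back. That is why such data call for FDR < 0.5, topped up to 20 genes when necessary.

This loss requires weak positives, though, and your design contains none. Even the strictest step of the FDR procedure is 0.05/12,000, about 4 × 10⁻⁶, which your weakest causal gene clears roughly four hundredfold.

Expect all 25 to receive heat, along with perhaps one or two null genes. That also exceeds the 20 that the software may need in order to run. Go ahead with your 0.05 cutoff.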